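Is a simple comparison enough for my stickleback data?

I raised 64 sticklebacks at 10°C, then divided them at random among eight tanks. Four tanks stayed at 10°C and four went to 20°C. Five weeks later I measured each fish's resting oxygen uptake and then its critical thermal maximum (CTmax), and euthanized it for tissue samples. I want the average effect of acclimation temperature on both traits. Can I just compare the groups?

Best answer: Yes. Extra care is needed when fish are measured in the cold after a warm spell or a warm CTmax trial, because that history can leave CTmax raised and metabolism lowered for weeks. Your cold fish have always lived at 10°C, and every fish was tested under one treatment, so there is no warm history to carry over.

Fit `trait ~ temperature + log(mass) + sex + (1 | tank)`, using the log of oxygen uptake for metabolism. Report each temperature coefficient with its confidence interval as the average acclimation effect.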